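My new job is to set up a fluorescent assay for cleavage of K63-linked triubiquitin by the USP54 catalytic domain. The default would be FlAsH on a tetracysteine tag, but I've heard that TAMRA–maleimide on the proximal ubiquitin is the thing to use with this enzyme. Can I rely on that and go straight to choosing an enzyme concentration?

The default would mislead me. FlAsH labeling makes these chains harder for USP54 to cleave, and the tag by itself doesn't account for the loss. I would see low activity and be tempted to cover it with more protein.

TAMRA chains are a usable substrate for this enzyme. That is as far as I'd go, since I can't promise that they would beat FlAsH chains with everything else held equal. They are the sensible place to start, and they still need measuring against native chains.

I'll use an acceptor ubiquitin ending at residue 75 plus a cysteine and an alanine, and enzymatically join 180 µM K63 diubiquitin to a tenfold excess of it. The purified trimer gets 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP for an hour at room temperature, followed by 5 mM DTT, dialysis and size exclusion.

Next comes a Coomassie time course of labeled trimer, its undyed precursor and native trimer, all at 3 µM with 300 nM enzyme in one buffer. I'll make the TAMRA batch and adopt it if the three rates are close.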